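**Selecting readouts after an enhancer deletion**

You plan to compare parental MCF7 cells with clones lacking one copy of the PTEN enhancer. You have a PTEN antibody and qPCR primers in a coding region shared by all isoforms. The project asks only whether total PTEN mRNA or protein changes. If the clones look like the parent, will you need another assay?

No. Extra assays matter when deciding whether an enhancer is inactive at a gene with alternative 3′UTRs. An SV40-ended reporter can miss its activity, and totals can miss an isoform switch after activation. Your question concerns only total abundance, which your reagents measure directly.

Run the shared-region qPCR against stable reference genes, and quantify the western blot within its linear range against a loading control. Compare independent cultures and give fold changes with confidence intervals. If clones and parent agree, report no detectable change in total PTEN mRNA or protein.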